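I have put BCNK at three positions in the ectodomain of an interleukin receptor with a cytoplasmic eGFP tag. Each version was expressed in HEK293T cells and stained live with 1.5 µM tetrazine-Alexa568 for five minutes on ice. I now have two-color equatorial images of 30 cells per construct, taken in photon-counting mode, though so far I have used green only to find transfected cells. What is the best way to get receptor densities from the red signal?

Red signal from this kind of staining usually represents a minority of the receptors, roughly one in five at an accessible position. Most of it arrives within two minutes, after which labeling becomes far slower than solution rate constants imply. Pushing with heat, time or concentration pays poorly, and cells may turn abnormal beyond 1.6 µM. Let your green channel do the counting.

1. Incubate some dye for 30 minutes with BCNK in 500-fold excess to relieve quenching.
2. Run fluorescence correlation spectroscopy on that solution and on soluble eGFP, matching your acquisition settings. Count rate per particle gives each brightness, B.
3. Exclude images with detector saturation, and draw one membrane mask per cell for both colors.
4. Find N = mean counts / (pixel dwell time × B). Correct for dark eGFP by dividing its N by 0.8.
5. Take N(dye) / N(eGFP) as efficiency and N(eGFP) / (πw₀z₀) as density, using your lateral and axial focal radii.

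Treat the three positions separately, since those near the membrane may react less. Not every laboratory sees such low yields, so let these ratios test whether yours does.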